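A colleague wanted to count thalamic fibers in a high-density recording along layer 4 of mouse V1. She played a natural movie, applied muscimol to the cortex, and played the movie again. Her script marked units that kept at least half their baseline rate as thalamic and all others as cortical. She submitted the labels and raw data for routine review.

These labels probably undercount the fibers, since thalamic axons can themselves lose about four fifths of their firing under cortical muscimol. She should replace her threshold with a search for units still active among nearly silent neighbors. Each candidate also needs a slow second peak in its averaged waveform, lasting over 1 ms across many channels. Those with both features remain putative until thalamic silencing abolishes their spikes. Because laboratories report mixed results, she should add that step next session and measure how much her confirmed fibers were suppressed.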